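Few fluorescent spots, few DNA breaks: that hasty reading can be wrong. When an enzyme labels broken ends using a mixture of natural and fluorescent nucleotides, it probably adds the natural ones much faster. Some ends then receive wholly dark tails and go uncounted.

More generally, when two materials need the same protein, the one you can't see may exclude the one you can.

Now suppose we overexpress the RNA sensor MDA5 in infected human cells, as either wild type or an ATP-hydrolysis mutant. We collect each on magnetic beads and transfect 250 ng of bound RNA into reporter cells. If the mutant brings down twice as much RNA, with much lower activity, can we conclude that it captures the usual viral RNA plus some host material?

The sensor corresponds to our enzyme, host RNA to the dark nucleotides, and viral RNA to the dye. Host material might be replacing viral RNA, so our conclusion could conceal a real loss. Unlike a nucleotide mix, though, the cell's RNA isn't ours to reformulate, so we must measure the loss.

With the related sensor RIG-I, a hydrolysis mutant recovers threefold more RNA that is essentially non-stimulatory, probably because the protein is trapped on host duplexes. MDA5 needs its own test. Read the mutant's relative activity per mass from a wild-type dilution curve. With twice the RNA per recovered protein, dilution predicts one-half, and much less indicates missing stimulatory RNA. Then measure viral RNA in both lysates and pulldowns before claiming unchanged capture.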